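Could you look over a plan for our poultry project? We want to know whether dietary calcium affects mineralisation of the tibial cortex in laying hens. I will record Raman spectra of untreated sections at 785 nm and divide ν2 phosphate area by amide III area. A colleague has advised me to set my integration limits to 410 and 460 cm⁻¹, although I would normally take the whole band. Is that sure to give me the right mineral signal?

Yes, those limits keep out the organic shoulder at 380–410 cm⁻¹, which whole-band integration counts as mineral, pushing your ratio upwards. They do not guarantee pure phosphate, because matrix also contributes underneath the band. In bovine cortex that is around 15% of the window's area, a figure you should not use to correct your hens' values.

The shoulder is established at 633 nm in bovine cortical bone and in human maxilla and femur. With a different species and laser, begin by looking near 393 cm⁻¹ in an averaged spectrum from each diet.

Next, draw the baseline with no anchors in 380–410 cm⁻¹, since one placed on the shoulder can take phosphate away. Then integrate as your colleague suggests.

Alternatively, with clean, well-resolved averages, you could fit 375–500 cm⁻¹ using four phosphate Gaussians plus an organic one near 392 cm⁻¹, and total just the four. That has not been shown to beat the window, and it may pick up the same underlying signal. Use 410–460 cm⁻¹ for every bird and state those limits in your report.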